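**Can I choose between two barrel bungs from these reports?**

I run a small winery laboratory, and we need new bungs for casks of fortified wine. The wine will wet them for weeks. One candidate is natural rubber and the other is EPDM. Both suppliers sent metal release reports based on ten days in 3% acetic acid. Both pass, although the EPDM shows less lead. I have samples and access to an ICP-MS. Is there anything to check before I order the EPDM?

**Best answer**

Those reports cannot clear or rank the bungs for an alcoholic drink. Some elastomers shed far more lead or nickel into 50% ethanol than into acetic acid. With lead the factor can top 100, so your apparent winner could fail. Other rubbers lose more lead to acid, which also tends to pull out more zinc and aluminium. You need **both liquids for both bungs, taking the worse value element by element**.

1. Cut fresh replicates for each combination, weigh them and total their surface areas, including edges.
2. Submerge each in a polypropylene tube of either 3% acetic acid or 50% ethanol, allowing 2 mL per cm². You can skip water and 10% ethanol, which normally extract less.
3. Leave them for the full ten days at 40 °C, together with blanks of each liquid. An overnight screen can miss lead that comes out slowly.
4. Take blotted weights after one day and ten. Marked swelling that later subsides may mean the material is breaking down. A bung that barely swells can still release metal.
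5. Add a ruthenium internal standard to extracts and blanks, and dilute them tenfold using 3.5% nitric acid. Drive off the alcohol with 90 minutes of sonication at 70 °C, then replace the volume lost.
6. Measure by ICP-MS, correct dilution with the ruthenium signal, and derive quantification limits for each liquid separately.
7. Set each element's higher concentration against its limit, repeating any near the line. For an estimate in the cask, multiply by (wetted cm² ÷ mL of wine) and divide by 0.5.

The evidence covers few formulations and comes from simulants, so it offers no general rule about EPDM versus natural rubber. If a failure decides the purchase, soak that bung in your own wine and measure it against wine that has not touched it.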